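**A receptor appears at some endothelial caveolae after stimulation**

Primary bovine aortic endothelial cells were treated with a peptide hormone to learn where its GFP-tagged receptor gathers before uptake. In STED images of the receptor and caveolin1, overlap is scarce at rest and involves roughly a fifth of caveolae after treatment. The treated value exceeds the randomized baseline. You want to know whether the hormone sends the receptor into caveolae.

**What may be wrong.** The receptor could be collecting in clathrin coats, which often lie close enough to caveolae for their signals to merge. That can produce as much overlap as true entry into some caveolae. Random baselines and uniform membrane labels both overlook it. You need clathrin visible in the same image and a score for every caveola.

**How to resolve it.**

1. Unroof resting and treated cells with a squirt of 2% paraformaldehyde from a 19-gauge needle, in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Follow with 4% paraformaldehyde.
2. Stain each sample with Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488, checking bovine reactivity. Use 775 nm depletion for the first two dyes and 592 nm for Alexa488.
3. Run tagged cavin1 and dynamin2 in sister cultures to see how caveolar and clathrin-associated proteins score.
4. Note whether each caveola has receptor above background within about 75 nm of its center. Check clathrin coats too, rims included.
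5. For each condition, report the receptor-positive share of caveolae close to clathrin and of those distant from it. This step matters most. Begin by dividing them 100–150 nm from the coat edge, then move that line, because it is only a reasoned estimate.
6. Overlay about 100 caveolae and compare mean radial profiles of receptor and caveolin1. Look through the individual spots for a subset hidden by averaging.
7. Conclude that the receptor is caveolar if it tracks caveolae, including distant ones, above chance and dynamin2. A gain only beside clathrin does not demonstrate entry.

**If doubt remains.** Stain the native receptor and correlate STED with platinum replica electron microscopy. These fluorescence images cannot establish caveolar shape or reliably separate neck from bulb. They cover only the fixed basal membrane and may miss fleeting or sparse visits.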